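Seeing a larval zebrafish pancreas regrow just after genetic ablation, one might credit progenitors. Yet ablation during rapid growth leaves some digestive cells alive, probably those too immature to have expressed the killing gene, and their multiplication produces early regrowth.

One might equally take nonfluorescent fibroblasts from a freshly injured mouse heart to be resting. But the activation reporter misses most activated cells at that stage, probably through delay, and so the comparison is diluted. Both errors come from treating a tool's reach as complete.

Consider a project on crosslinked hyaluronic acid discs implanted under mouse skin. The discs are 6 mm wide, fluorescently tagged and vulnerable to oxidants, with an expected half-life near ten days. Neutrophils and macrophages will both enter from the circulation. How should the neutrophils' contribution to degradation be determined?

Subtracting them with an antibody invites that assumption again, and cells left behind can preserve the very activity under study. Residual neutrophils correspond to the pancreatic survivors, and the "depleted" disc to the impure negative sample. Degradation barely slows, probably because a trickle of cells delivers enough oxidant, and macrophages would get the credit by default. Choosing a later day, useful in both earlier cases, fails here because depletion within the implant weakens with time.

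Neutrophils cannot be ruled out by depletion alone. Remove the suspected activity by using gp91phox-deficient hosts, with controls matched for sex and background. Lacking an oxidative burst, they leave gels largely intact. Separately, irradiate normal mice, transplant stem cells, and examine discs during the roughly three-week plateau and at its end. Include hydrolytically degrading oxidized alginate, which irradiation should not affect. If hyaluronic acid loss begins with neutrophil return, report support for a key, though not exclusive, role.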